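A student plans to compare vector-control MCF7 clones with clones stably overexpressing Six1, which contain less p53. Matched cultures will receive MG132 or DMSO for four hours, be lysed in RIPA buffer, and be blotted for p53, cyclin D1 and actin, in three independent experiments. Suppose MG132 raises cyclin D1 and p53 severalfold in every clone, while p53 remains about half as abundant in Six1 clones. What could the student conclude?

Your student's test was built for short-lived proteins that are made continuously, destroyed by the proteasome and recovered in a soluble extract. Wild-type p53 in MCF7 fits well: MDM2 keeps its half-life to tens of minutes, and RIPA extracts it efficiently. The severalfold rises in p53 and cyclin D1 also show that the drug worked in every clone.

The test does rely on a substantial block, and MG132 is never perfect. Consider some rough numbers, with control p53 starting at 1 and Six1 clones at 0.5. If Six1 only doubled degradation, both would make p53 at the same rate, so a full block might add 4 units to each, giving 5 and 4.5. If Six1 halved synthesis, you would get 5 and 2.5, which matches your result. A leaky block would give less convergence, but preserving the whole twofold gap requires both cultures to approach new steady states with considerable degradation continuing. That is less likely with a severalfold rise in four hours, and you would usually still see the gap narrow.

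I also wondered whether MG132 might change Six1 itself, for example by stabilising the endogenous protein until the controls resembled the overexpressers. That would have to close a large expression gap within hours, and it would tend to make p53 levels converge. Since the p53 difference persists, this does not explain your result.

The student can reasonably conclude that p53 is turned over by the proteasome in both sets of clones, but that faster proteasomal degradation is unlikely to be the main reason the Six1 clones have less. Reduced synthesis is the likeliest explanation, although this blot cannot separate lower mRNA from poorer translation or formally exclude another disposal route. Measuring TP53 mRNA and pulse-labelling new p53 would be the natural next steps.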